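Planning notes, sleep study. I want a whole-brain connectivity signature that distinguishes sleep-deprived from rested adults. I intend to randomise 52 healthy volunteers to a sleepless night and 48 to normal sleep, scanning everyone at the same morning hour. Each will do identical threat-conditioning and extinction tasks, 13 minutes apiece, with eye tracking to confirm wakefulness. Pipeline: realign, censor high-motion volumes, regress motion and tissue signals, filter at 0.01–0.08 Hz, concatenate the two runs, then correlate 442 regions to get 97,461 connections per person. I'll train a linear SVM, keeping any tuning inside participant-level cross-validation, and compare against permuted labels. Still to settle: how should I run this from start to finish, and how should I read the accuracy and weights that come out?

Randomisation, matched scan times and identical tasks make this a fair comparison, although tired participants may move more or doze. Either would need to differ substantially between groups to dominate after censoring and eye tracking. Brief lapses are likely, so eye-closure periods should be removed and both measures compared between groups.

Task responses also contribute to correlations in this frequency band. That limits the signature to connectivity during conditioning and extinction, without invalidating classification. Repeating the analysis after regressing out task events would show how much depends on them.

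To run the study, fix exclusions beforehand, verify the night's sleep or wakefulness, and standardise caffeine. Realign and register the images, interpolate flagged volumes, apply nuisance regression and filtering together, and then discard those volumes. Standardise each run before concatenation so that offsets cannot create correlations, and Fisher-transform the connections. Use repeated, stratified ten-fold cross-validation with all feature scaling and tuning inside the training folds, and rerun the whole procedure for at least 1,000 permutations.

The plan is sound. Report mean balanced accuracy, sensitivity, specificity and the permutation p-value. Chance will span roughly 40–60%, and performance clearly above that supports a signature of sleep deprivation in this setting, pending an independent sample. Weights describe a joint prediction rule, and a large one may merely cancel noise. For interpretation, convert them to patterns using each connection's covariance with the classifier score, summarise by network, and check stability across folds, without treating individual connections as causal.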